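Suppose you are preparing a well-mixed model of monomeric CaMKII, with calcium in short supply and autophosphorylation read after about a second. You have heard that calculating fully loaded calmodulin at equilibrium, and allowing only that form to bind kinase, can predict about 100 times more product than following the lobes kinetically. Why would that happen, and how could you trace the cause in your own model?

The probable reason is that both lobes are rarely full together in the kinetic model. Deriving the two predictions shows what else could contribute.

1. The shortcut begins with free calcium c and stepwise association constants K1 to K4. The Adair-Klotz equation gives the fully loaded fraction as K1K2K3K4c⁴ / (1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴). Only this fraction may bind kinase. At low calcium it depends steeply on c, so the handling of depletion matters.

2. Loading actually takes time. The N-lobe fills and empties quickly, while the C-lobe fills slowly. Giving each zero, one or two ions yields nine states, and allowing each to bind kinase adds nine complexes.

3. Every binding step has a net flux of kon[A][B] − koff[AB]. Sum these fluxes for each species, constraining the constants by dissociation data and microscopic reversibility.

4. For a finite addition, free calcium equals the total minus every ion bound in any species.

5. Product comes from paired subunits, at about 1 per second with full calmodulin and 10 to 20 times slower with one loaded lobe. Integrate to the readout time. The commonest kinase-bound form in this scheme has only its C-lobe loaded, which fits the explanation above.

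The shortcut thus bundles instant equilibrium, four-ion cooperativity and the omission of partly loaded complexes, and the gap belongs to that bundle. Different constants or calcium accounting could also open a large gap even if equilibrium were reasonable.

To trace yours, match the calcium affinities and kinase rate constants, then drive the shortcut with the kinetic model's free-calcium time course. If the gap closes, constants or accounting caused it. If it remains, remove all partly loaded kinase complexes from the kinetic model. A gap that survives this implicates the equilibrium assumption.

For predictions, use the complete kinetic scheme unless the shortcut, in the form you intend to run, agrees at your readout time.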